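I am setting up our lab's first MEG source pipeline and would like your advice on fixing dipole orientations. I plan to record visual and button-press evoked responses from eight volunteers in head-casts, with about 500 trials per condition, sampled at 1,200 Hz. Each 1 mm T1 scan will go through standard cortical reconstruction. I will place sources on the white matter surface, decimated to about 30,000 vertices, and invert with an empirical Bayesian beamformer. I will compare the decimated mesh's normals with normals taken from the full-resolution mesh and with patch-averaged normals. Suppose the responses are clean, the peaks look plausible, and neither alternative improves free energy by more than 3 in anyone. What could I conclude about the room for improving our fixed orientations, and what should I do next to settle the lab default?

A tie would suggest that the orientations are already good enough, but there are other ways to get one.

The data might be insensitive to orientation. Head-casts largely remove movement, and averaging helps greatly. Assuming a single-trial amplitude signal-to-noise ratio of 0.5, averaged noise power is 1/(0.5² × 500) = 0.8% of signal power. A 15° error within the tangential plane leaves about sin²15° ≈ 7% unexplained at a fixed location, which should be detectable. With a threefold weaker signal, however, noise becomes 0.8% × 9 ≈ 7%, and neighboring sources can absorb some error. Sensitivity is thus plausible but not established. Plausible peaks add little, since misoriented models can still localize to the expected gyrus.

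Alternatively, all three candidates might share an error. Each estimates the perpendicular to the same white matter boundary. Full resolution removes decimation error and averaging reduces roughness, but neither necessarily follows the cortical columns, which bend and fan toward the pial surface. Assuming cortex 2.5 mm thick, a sideways offset of 1 mm between a column's ends tilts it by arctan(1/2.5) ≈ 22°, while 0.3 mm gives arctan(0.3/2.5) ≈ 7°. A shared error could therefore be important or minor, and the planned comparison cannot tell which.

The supportable conclusion would be only that neither alternative detectably improves on decimated normals for these responses. It would set no upper limit on the gain from a differently defined orientation.

The next step is to add link vectors, joining each retained white matter vertex to its corresponding pial vertex. Standard reconstruction already supplies both surfaces, so no new recording is needed. Compare free energy with the data, source positions and inversion settings unchanged. Adopt link vectors if they win by more than 3 in most volunteers without substantial losses in the rest, and otherwise keep the decimated normals. An improvement seems more likely than not, although these vectors also only approximate the columns.

Two details need protecting: decimate both surfaces with the same vertex indices so that correspondence survives, and use identical sensor-space data reduction across models so that their free energies are comparable.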